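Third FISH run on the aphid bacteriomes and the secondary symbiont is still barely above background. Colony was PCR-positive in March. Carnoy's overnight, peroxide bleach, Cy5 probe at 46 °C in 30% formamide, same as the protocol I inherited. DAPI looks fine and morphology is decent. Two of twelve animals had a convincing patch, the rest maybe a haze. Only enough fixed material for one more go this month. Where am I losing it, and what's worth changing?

With two convincing animals, my first suspicion is low or uneven infection, with marginal signal hiding the rest.

1. Titre or prevalence may have fallen since March. Before using the fixed material, test 10 to 12 aphids individually, ideally by qPCR. If infection is patchy, restart the line from positive mothers.
2. Probe access or RNA preservation may be poor. Puncture the cuticle or dissect whole mounts, hybridize overnight, and bleach only as long as needed, using peroxide in ethanol.
3. Stringency may be too high for this probe. Check its match to your strain, then try 20% formamide with the corresponding wash.

For the last run, split the animals between 30% and 20% formamide, with a fresh probe aliquot and a Cy3 Buchnera probe in both. Keep one or two as no-probe controls to judge the haze. Weak Buchnera points to access or RNA, while improvement at 20% points to stringency. Bright Buchnera with little secondary signal in either suggests low titre.

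Meanwhile, reimage your existing preparations with longer Cy5 exposures, concentrating on sheath cells and secondary bacteriocytes, where small populations are easily missed. If qPCR is strong but FISH stays faint, move to helper oligos or a double-labelled probe, and fix more young adults now so they are ready.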